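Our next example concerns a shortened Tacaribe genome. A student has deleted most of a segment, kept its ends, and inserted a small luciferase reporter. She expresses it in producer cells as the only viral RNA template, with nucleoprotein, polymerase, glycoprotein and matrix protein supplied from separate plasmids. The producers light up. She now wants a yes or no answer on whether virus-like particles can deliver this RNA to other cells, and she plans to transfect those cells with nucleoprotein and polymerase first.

Should we let her boost those recipients? Recall when that causes trouble. If you are asking whether a defective genome keeps suppressing a second, reporter genome after transfer, extra nucleoprotein and polymerase can conceal the suppression. The two RNAs probably compete for those proteins, and you have ended the shortage. For that question you would rely on untransfected recipients, given enough signal.

Now count the templates in her experiment. There is just one. She has no second genome being suppressed and no interference to conceal. She wants to detect an arrival, and amplifying whatever arrives helps her do so. Her plan is right, and here is how she carries it out.

First, she prepares complete producers alongside two controls, one lacking glycoprotein and one lacking polymerase. The glycoprotein control matters most, because those cells still make luciferase but cannot make particles capable of normal entry. It tells her how much light comes from material that merely rides along in the medium.

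Second, about a day before transfer, she transfects the recipients with the lab's usual nucleoprotein and polymerase mix, scaled to the area of her wells. Every recipient well gets the same mix.

Third, she collects the supernatants at about 72 hours, clears away cell debris, and adds equal volumes to the recipients. After allowing entry, she washes the cells and gives them fresh medium to reduce carried-over enzyme.

Fourth, she reads luciferase two to three days later and divides the signal from the complete preparation by that from each control. She repeats the experiment with independent preparations.

If the complete preparation consistently stands well above both controls, she can conclude that particles deliver her shortened RNA in a form that the supplied proteins can use. That answers the question she asked, and the helper plasmids have made a faint delivery easier to see.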